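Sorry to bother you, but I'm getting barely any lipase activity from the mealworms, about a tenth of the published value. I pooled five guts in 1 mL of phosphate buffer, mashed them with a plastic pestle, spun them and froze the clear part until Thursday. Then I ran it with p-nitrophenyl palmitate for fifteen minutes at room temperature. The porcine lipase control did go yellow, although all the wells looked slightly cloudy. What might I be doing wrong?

My best bet is poorly dispersed substrate, given the cloudiness. Concentrated porcine lipase can turn yellow despite that.

- Dissolve the substrate in isopropanol, then slowly mix one part into nine of warm buffer containing about 0.4% Triton X-100 and 0.1% gum arabic.
- Conditions may be too cool or acidic, and nitrophenol loses colour below pH 8. Match the paper, or try pH 8 at 37°C, reading every minute against substrate and extract blanks.
- Enzyme may be lost during preparation. Grind guts from feeding larvae thoroughly on ice, then compare whole homogenate, fresh supernatant and frozen supernatant on one plate. Use whichever performs best.

If activity stays low, check the paper's units and substrate, since the butyrate ester often gives far higher rates than palmitate.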